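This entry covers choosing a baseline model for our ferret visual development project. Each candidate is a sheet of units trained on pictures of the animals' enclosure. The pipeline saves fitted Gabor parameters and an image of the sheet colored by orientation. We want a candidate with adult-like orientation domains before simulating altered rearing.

1. Draw each unit's orientation at its fitted image position, unsmoothed. A sheet lacking smooth global retinotopy can display domains that are absent from visual space.
2. Split orientations into six 30° classes, and histogram each class's positions in B equal bins, roughly one per unit.
3. Sum p log(pB) over occupied bins, with p the share in each. Clumping raises this score.
4. Rank it against 10,000 equally sized uniform samples and against shuffled orientation labels, since uneven placement also raises it.
5. Shortlist only candidates that clearly exceed both, however ferret-like the other sheets appear.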